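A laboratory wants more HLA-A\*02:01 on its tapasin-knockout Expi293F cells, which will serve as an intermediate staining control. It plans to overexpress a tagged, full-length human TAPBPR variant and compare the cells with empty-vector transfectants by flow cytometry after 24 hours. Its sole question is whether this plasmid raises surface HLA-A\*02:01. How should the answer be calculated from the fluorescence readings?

Begin with what the cytometer records. Write the signal as F = B + kM, where B is background, M is surface HLA-A\*02:01 per cell, and k is signal per molecule. This step assumes saturating antibody, a linear detector, and equal B and k in samples handled together.

Subtracting the control removes the background, giving F(variant) − F(vector) = k[M(variant) − M(vector)]. Since k is positive, a positive difference means more surface HLA-A\*02:01.

Trouble would enter with a further step, from more surface protein to peptide editing. Overexpressed intracellular TAPBPR rescues these cells even with the TN6 mutation that disrupts binding to folded MHC-I. Editing screens therefore use the luminal domain on an HLA-G transmembrane anchor, followed by exchange assays with purified protein.

This laboratory never takes that further step. It wants to know only whether M rises, and no mechanism appears in the subtraction. It should keep the full-length construct, calculate the difference across independent transfections, and accept a reproducible increase over empty vector as showing that the plasmid works.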